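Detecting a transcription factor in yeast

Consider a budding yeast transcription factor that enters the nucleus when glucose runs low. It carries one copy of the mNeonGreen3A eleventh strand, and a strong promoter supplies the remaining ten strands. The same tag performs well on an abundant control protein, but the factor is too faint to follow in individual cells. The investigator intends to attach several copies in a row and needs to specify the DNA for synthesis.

Begin by cutting each repeat back to its first 13 residues. The discarded aspartate and two methionines matter little to the finished barrel, while the methionines are predicted to join a hydrophobic cluster between repeats. Such clustering would keep strands from their partner, and it probably explains why four unedited copies yield only about a third more light than one.

Next, prepare candidates with one or two aspartates appended to each repeat to encourage repulsion. Try each with either phenylalanine or tyrosine at position 12. Keep five-residue glycine-serine spacers, and attach every array to a folded protein.

Rank these candidates in their repeated form, alongside an unedited array, because a lone strand has no neighboring repeat to stick to. Express a reference fluorophore from the tag transcript and a separate marker with the excess large fragment. Brightness is the median green-to-reference ratio in marked cells, and gain is array brightness divided by single-copy brightness. Include intact mNeonGreen3A so that a weak single copy cannot flatter a design.

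The best edit in mammalian cells may not be best in yeast. Check the winner there for aggregates and spectral changes.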